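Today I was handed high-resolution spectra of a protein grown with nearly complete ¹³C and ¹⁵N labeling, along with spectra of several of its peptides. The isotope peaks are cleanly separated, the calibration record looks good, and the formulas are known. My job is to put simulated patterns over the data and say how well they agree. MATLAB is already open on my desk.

I need to verify the calculated masses before judging the measured ones. Changing only the abundances in isotopicdist can introduce errors beyond 5 ppm for peptides and 15 ppm for proteins, which I could easily blame on the spectrometer. I will use emass to compute centroids directly. Those error sizes are thinly supported, so I will run both programs at 100% labeling. The target is the unlabeled monoisotopic mass plus 1.0033548 Da for each carbon and 0.9970349 Da for each nitrogen, and I will require agreement well inside 1 ppm.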